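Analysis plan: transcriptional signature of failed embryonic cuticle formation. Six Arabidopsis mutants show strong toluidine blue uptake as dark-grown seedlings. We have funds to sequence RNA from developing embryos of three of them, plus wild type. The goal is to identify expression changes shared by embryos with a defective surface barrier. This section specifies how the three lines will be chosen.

Selection will rest on embryo permeability. Choosing the bluest seedlings could admit lines whose barrier works in the seed and fails only after germination. Their inclusion could erase the shared signature we are seeking. Embryos and seedlings have been compared in too few genotypes to predict how likely this is, so all six lines will be checked directly.

1. Stain a wild-type age series to find when embryos fill the seed, remain undried, and largely exclude dye. This timing is essential. The cuticle appears continuous at heart stage, yet permeability starts declining only around mid torpedo and continues declining thereafter.
2. Grow all lines with wild type and, if available, a control with established embryonic leakage. Label flowers on opening and harvest matched siliques in parallel.
3. Confirm the stage of each mutant. Allow slow lines to catch up, because young embryos stain even when their cuticle is developing normally.
4. Release embryos with fine forceps under a dissecting microscope. Exclude wounded specimens and load the remainder into small baskets to avoid further contact.
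5. Stain for one minute in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20, then wash five times in excess tap water.
6. Image stained and undyed embryos of every genotype. Record the proportion stained and the area affected, listing malformed embryos separately. Sample generously, as roughly half may stay pale in a defective line.
7. Accept a batch only if wild type is largely unstained. Otherwise, investigate age and dissection injury.

Lines that leak as both embryos and seedlings will qualify. Those leaking only as seedlings will be excluded from the defective group, even if fewer than three remain. Cutin content and electron micrographs will not override these calls, because both can look normal in leaky mutants. The resulting signature will be described as associated with embryonic permeability to one hydrophilic dye.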